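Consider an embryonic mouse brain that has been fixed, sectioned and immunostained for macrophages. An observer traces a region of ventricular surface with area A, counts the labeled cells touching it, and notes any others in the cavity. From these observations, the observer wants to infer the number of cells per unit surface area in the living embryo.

Simply dividing a cryosection count by A underestimates density, because surface macrophages lack surrounding tissue and detach even on slides.

Let D be the living density and r the fraction remaining in place. The expected count is N = rDA. Some displaced cells land in the lumen, also inflating the apparent floating population.

Could we divide by r? It is unknown, and in bare free-floating tissue it ranges from nearly one to nearly zero between patches. No single correction works. We must instead bring r close to one by physically supporting the cells.

Embedding the unopened brain in agarose permits vibratome slicing, and slices about 500 µm thick leave plenty of surface far from the blade. However, slicing exposes the lumen. The decisive step is therefore a second embedding: promptly drop agarose onto each slice, coverslip until set, uncover, and only then stain for CD206 and ZO-1. In uniformly labeled interior confocal planes, N/A now approximates D.

That approximation has limited experimental support. Test retention by locating reporter-positive cells before and after staining.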